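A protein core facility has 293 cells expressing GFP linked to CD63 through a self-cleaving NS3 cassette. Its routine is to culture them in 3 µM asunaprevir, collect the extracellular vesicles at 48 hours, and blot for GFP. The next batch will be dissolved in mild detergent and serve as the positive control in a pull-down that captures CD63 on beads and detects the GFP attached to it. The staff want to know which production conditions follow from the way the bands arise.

Start with the history of one molecule. It is made as an intact fusion, and CD63 can direct it into a vesicle. If it is cut before sorting, its GFP mostly stays in the cell. If it is cut after sorting, its GFP lies free inside the vesicle. If it is never cut, its GFP remains tethered.

Let F be the free signal in purified vesicles and T the tethered signal. The cleaved fraction is F/(F + T). Asunaprevir suppresses cutting, so F stays near zero, and little further cutting occurs after isolation, even with warming.

That causes trouble when an experiment needs free cargo, and such vesicles should be made without the drug. Here, however, the beads capture CD63 from dissolved vesicles, so only tethered GFP contributes and free GFP washes away. The useful quantity is T, which the inhibitor preserves. The facility's routine is the right one.

1. Culture the transfected cells in serum-free medium at 37°C with 3 µM asunaprevir, so that the fusion remains intact.
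2. Harvest at 48 hours. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
3. Count the particles, then use the vesicles fresh or store aliquots at −80°C.
4. Blot for GFP. Expect almost all the signal in the fusion band, roughly 60 kDa above free GFP, depending on construct and glycosylation.
5. Calculate T/(F + T), which should be close to one. Use T per particle to match the input between batches.
6. Dissolve an aliquot and run the pull-down beside beads carrying an irrelevant antibody, which measure nonspecific binding.

The evidence for stalled cleavage comes from a different cargo and concerns intact vesicles. Keep the lysate cold, and blot a sample at the end of the procedure to confirm that the fusion has survived.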